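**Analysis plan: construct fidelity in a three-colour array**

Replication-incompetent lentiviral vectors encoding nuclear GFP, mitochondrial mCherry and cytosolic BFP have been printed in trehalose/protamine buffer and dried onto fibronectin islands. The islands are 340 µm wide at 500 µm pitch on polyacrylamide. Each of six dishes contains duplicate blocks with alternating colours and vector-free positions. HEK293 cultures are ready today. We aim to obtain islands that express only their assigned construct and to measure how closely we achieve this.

We will seed directly onto unrinsed arrays and leave unattached cells in the dish. Dishes will stay on ice until seeding today. Cells will be added gently in complete medium at about 40% confluence, rested for 30 minutes at room temperature, and moved smoothly to 37 °C and 5% CO₂ without a medium change.

Although washing might seem to remove stray vector, it can increase cross-contamination, possibly by sweeping vector or loosely attached cells across the 160 µm gaps. Undisturbed vector appears to remain mostly where it dried, and the gel itself restricts growth to the islands.

Imaging will take place on day two or three, before cells form easily detached mounds. The primary outcome for each dish will be fluorescent cells divided by total cells on vector-free islands. We will also record unexpected colours on printed islands.

High values will prompt a review of liquid handling and overgrowth. Because the case against rinsing is qualitative, we assume no effect size. A rinse will be adopted only if it outperforms unrinsed dishes from the same print run.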